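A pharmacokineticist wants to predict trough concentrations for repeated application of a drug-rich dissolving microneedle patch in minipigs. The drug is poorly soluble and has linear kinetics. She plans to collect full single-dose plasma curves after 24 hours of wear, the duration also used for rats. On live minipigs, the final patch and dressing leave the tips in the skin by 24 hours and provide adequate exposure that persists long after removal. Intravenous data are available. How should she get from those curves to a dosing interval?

A plasma curve from a patch arises in three stages. The tips leave the backing, the deposited drug is absorbed, and the body clears it. Wear time limits the first stage, because anything still attached is lost at removal.

That loss dominates when large, dense patches of high-load islatravir are thumb-pressed onto minipig abdomen. Their tips can take two days or more to dissolve, so they are worn for 48 hours, whatever rats or excised skin suggest. Her patch, though, already deposits its tips in a day and sustains exposure in live minipigs. The first stage is secure, and the standard derivation applies.

1. An intravenous dose enters the circulation completely, so clearance is CL = intravenous dose ÷ intravenous AUC, where AUC is the total area under the concentration curve.
2. The same clearance acts on drug from the patch, so the amount absorbed per application is A = CL × patch AUC. She should sample long enough to define the tail of the curve. Load minus residue would give only an upper bound on A.
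3. At steady state, input over an interval τ equals elimination. The average concentration is therefore A ÷ (CL × τ).
4. With linear kinetics and reproducible applications, successive curves add. If C(t) is the single-dose curve, the steady-state concentration just before the next application is C(τ) + C(2τ) + C(3τ), and so on until further terms are negligible.
5. Animals differ, so she should evaluate that sum for each one over a range of candidate intervals.

She should collect the curves with 24-hour wear as planned, and choose the longest interval that keeps the predicted troughs above her target.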